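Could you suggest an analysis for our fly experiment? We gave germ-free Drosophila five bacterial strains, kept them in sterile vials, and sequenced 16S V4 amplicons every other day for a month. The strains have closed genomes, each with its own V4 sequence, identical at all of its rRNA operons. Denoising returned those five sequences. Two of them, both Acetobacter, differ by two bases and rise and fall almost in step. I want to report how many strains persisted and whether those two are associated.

Count each sequence as one strain and analyze the table in the ordinary way.

Variants that move in step need extra work when their source is unknown, because they could be different 16S copies inside one cell. Settling that takes a search of whole genomes. Your closed genomes already answer the question. Each strain contributes exactly one V4 sequence, and you recovered no others, so the two Acetobacter sequences are two organisms.

1. Set a detection threshold using your blanks, and count a strain as persisting if it remains above that threshold at the final time points.
2. Divide each strain's reads by its operon number and renormalize if you want approximate cell proportions.
3. Correlate the two Acetobacter series within each vial, using both counts and proportions. Sequencing depth can link counts, and with only five members, a bloom of one pushes the other proportions down together.
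4. Check that the pattern repeats across independent vials.

If it does, report an association between two strains. The correlation cannot tell you whether they interact or simply favor the same conditions.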